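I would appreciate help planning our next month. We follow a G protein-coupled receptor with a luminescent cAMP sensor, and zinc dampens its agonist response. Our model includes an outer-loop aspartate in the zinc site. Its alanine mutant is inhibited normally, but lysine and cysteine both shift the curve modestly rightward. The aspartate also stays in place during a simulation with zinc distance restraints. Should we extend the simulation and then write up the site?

Spend the month testing whether the model picked the wrong residue. Zinc still works with the carboxylate gone, and your other observations do not outweigh that. An added charge or thiol can alter inhibition at a noncoordinating position, and the restraints held the aspartate where you put it.

First, list the water-accessible histidines, aspartates and glutamates near the site in active and inactive receptor models. Make their alanine mutants, keeping those that reach the surface and signal adequately.

Next, run zinc curves from below micromolar up to millimolar at fixed agonist. Include wild type and, if you have one, a mutant lacking an essential ligand to expose background inhibition. Compare both the potency and the depth of the high-affinity phase.

Meanwhile, rerun the simulation unrestrained, remembering that even a stable pose does not prove coordination. Pursue a zinc-bound structure and measure the candidates' distances to the metal.

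That last check matters because the evidence behind this advice is limited and mixed, and a true ligand is sometimes dispensable. Until then, describe the contact as doubtful.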